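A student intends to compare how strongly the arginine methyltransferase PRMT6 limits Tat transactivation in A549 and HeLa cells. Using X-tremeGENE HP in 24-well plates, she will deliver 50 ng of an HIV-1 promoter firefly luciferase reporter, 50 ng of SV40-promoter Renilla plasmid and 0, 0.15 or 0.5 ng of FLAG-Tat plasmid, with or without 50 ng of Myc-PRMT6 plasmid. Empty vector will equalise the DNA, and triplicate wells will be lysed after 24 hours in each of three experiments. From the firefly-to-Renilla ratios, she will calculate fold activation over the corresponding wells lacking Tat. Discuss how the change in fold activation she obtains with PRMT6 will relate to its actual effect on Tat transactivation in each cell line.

I find it easiest to write out what cancels. Fold activation is firefly/Renilla with Tat divided by firefly/Renilla without Tat, and the PRMT6 wells have their own Tat-free baseline. PRMT6 modifies chromatin, so it could alter SV40-driven Renilla, but even if it halved Renilla, both ratios would double and the fold would be unchanged. Likewise, a constant effect of Tat on Renilla cancels when I compare folds with and without PRMT6. Only an effect depending on both proteins survives. With so little Tat plasmid and no TAR element in the Renilla construct, I expect that to be small, and the raw counts would expose a large one.

What doesn't cancel is the amount of Tat, since the baseline wells contain none. If PRMT6 changed Tat's expression or stability, that would enter the result. Simple promoter competition should be largely matched by an empty vector carrying the same promoter. A specific change in abundance remains possible, so she would need to measure Tat before claiming an effect on activity per molecule, but the assay still reports the net effect.

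Then I ask what differs between the lines. Transfection efficiency and basal promoter strength largely divide out, because the plasmids enter cells together and each line is its own reference. Endogenous PRMT6 and the amount of protein made per transfected cell do not. These could appreciably change how much extra PRMT6 achieves, although that would be a real difference in response. The two low Tat doses help show whether saturation is blunting it.

I therefore expect the change in fold activation to track the net effect of added PRMT6 in each line, without a substantial built-in bias. A halved fold means roughly halved transactivation, and an unchanged fold means little effect at that dose. She should compare the proportional changes at each Tat dose and describe them as responses to overexpression, since measuring restraint by endogenous PRMT6 would require depleting it.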